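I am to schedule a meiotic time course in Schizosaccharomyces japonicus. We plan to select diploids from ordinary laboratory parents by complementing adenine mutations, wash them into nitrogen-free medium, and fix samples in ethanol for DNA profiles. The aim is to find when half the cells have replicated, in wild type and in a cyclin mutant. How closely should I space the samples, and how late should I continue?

Both choices rest on a curve drawn from the whole population, yet my selection says nothing about whether each member is equipped to respond. If some cannot, such a curve levels off early, and sampling for longer only measures the wrong plateau more carefully.

Adenine independence doesn't tell me which mating types a cell expresses. In S. pombe, diploids selected by ade6 complementation include cells that express only one, and cells that mate, probably through continued mat1 switching. The former should linger at 2C and make replication look incomplete, while the latter inflate the higher peaks. Either could move my halfway point and give the mutant a false timing defect. S. japonicus can switch too, so I have grounds for suspicion, though no proof.

I'll therefore check starved wild type first, looking for mating under the microscope and for cells that activate only one of a pair of P- and M-specific reporters. The S. pombe solution is to cross mat1-P and mat1-M parents that both carry nonswitching H1Δ17, each linked to a different antibiotic marker, and select for both. I can't assume that deletion transfers. If my population is mixed, I'll seek equivalent nonswitching alleles, verify them, mark each separately, and set the sampling times from a pilot on fresh double-resistant diploids.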